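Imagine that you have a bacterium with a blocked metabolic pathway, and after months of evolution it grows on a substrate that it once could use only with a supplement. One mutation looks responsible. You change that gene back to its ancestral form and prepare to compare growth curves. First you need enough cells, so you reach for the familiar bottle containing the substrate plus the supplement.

That bottle can decide your answer. Every cell can grow in it, but one that mutates to use the substrate again can grow faster. When many mutations can do this, such suppressors may fill your inoculum, and a necessary mutation will appear dispensable. So keep the supplement, and replace the substrate with one that feeds the same side of the block by another route. A substitute might reward the bypass too, so compare candidates using independent colonies. Choose the medium that supports both strains, preserves the parent's phenotype, and gives the least escape.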